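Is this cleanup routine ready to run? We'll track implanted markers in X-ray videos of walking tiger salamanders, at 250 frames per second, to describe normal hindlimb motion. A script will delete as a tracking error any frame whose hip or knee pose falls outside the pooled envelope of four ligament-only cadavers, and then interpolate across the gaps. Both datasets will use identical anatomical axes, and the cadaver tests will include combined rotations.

Best answer: Most people would ask about mismatched coordinate systems, but your identical axes take care of that.

I'm more concerned that a small reference set, measured in an altered state, gets to overrule direct observations. Whenever such a reference is narrower than reality, a filter removes true extremes along with mistakes. The cleaned data then agree perfectly with the reference, which hides the loss.

Your cadavers are the reference, and the vulnerable frames are probably those near peak hip extension, along with some knee poses. Interpolation would flatten the peaks, so you would underestimate extension and appear to confirm that walking stays within the cadaver range.

It needn't stay there. In routine walking, a salamander's hip can go some 20° further than in ligament-only preparations, which can themselves differ by over 40°. Few data exist, and nobody knows whether individual anatomy, cautious loading or something else is responsible. An excess of that order is no proof of bad tracking.

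Change the script before running it. Judge errors by marker reprojection error, by changing distances between markers on one bone, and by poses that overlap or disarticulate the bones. Let the envelope flag frames for inspection only. Real motion should be smooth, match both X-ray views and tend to recur at the same phase of the stride. Keep the frames that pass, and report how far outside the cadaver range they lie.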